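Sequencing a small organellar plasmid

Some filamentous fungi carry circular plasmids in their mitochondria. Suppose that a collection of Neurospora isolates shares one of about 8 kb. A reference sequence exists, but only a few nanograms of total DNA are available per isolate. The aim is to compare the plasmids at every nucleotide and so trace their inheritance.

Outward-facing primers would make all isolates appear identical across the roughly 50 bases that the oligos supply. Instead, point two primers toward each other in unique sequence, with nonoverlapping sites and 5′ ends about 130 bp apart. With PrimeSTAR GXL, the short amplicon does not take over. The reaction also yields the entire circle plus 130 bp, almost as efficiently as an outward pair, and each primer site recurs inside this product.

A 10 µL reaction contains GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and about 1 ng DNA. After 30 seconds at 98°C, cycle 30 times through 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes. Sequence the long band from a 0.7% gel, assemble it, trim the terminal primers and merge the repeated ends. Read each primer site only from reads that continue beyond that primer's 5′ end.

Detection of mismatches at these sites is inferred from the geometry and remains untested, so check mixed calls with flanking primers.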